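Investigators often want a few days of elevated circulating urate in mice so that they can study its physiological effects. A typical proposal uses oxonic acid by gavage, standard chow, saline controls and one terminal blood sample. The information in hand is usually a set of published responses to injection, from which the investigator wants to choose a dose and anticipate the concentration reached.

1. Match species, strain, route, dose, duration, purine intake and sampling time before adopting any effect size. Scaling up injected doses can promise an increase that never appears.
2. For ICR mice given 1.5 g/kg orally twice daily for one to three days, anticipate little difference from saline at four hours. Inhibition seems to be incomplete. Do not extend this expectation to other protocols.
3. Select a candidate regimen. Including 1.5 g/kg inosine in those doses achieves only about 120 µM. Potassium oxonate by itself, at 250 mg/kg orally each day for seven days, can succeed in Kunming mice, but monitor for kidney injury.
4. Above all, test it locally against saline, sampling near one, two, four and eight hours to catch transient peaks. Each strain's expectation rests on one laboratory, and results elsewhere are mixed.
5. With inosine, include each agent separately. The inhibitor group provides the background comparison, and the inosine group reveals precursor effects.
6. Verify urate in the target tissue, because it may not follow plasma.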